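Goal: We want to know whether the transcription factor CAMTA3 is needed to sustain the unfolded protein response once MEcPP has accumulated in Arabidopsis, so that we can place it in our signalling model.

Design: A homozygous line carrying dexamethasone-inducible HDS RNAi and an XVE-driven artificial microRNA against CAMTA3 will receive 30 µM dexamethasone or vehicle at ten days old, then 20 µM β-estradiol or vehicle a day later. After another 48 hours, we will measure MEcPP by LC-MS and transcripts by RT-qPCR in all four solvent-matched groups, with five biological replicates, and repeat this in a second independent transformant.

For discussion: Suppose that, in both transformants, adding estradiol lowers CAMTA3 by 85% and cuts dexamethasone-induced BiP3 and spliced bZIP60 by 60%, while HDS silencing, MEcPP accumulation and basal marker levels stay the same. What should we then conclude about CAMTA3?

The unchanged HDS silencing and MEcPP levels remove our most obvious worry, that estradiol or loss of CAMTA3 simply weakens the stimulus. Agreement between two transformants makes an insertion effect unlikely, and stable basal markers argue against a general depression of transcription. But would the markers also have fallen in seedlings with no microRNA to induce? Every plant that loses CAMTA3 also spends two days in 20 µM estradiol, so we cannot separate the knockdown from the chemical that triggers it. Both transformants share that exposure. Our estradiol-only group does not help either, because a compound could dampen stress induction while leaving an already low baseline alone. There is therefore a real risk that estradiol accounts for the whole 60% drop, with the knockdown merely accompanying it.

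We should not place CAMTA3 in the model yet. The missing comparison is the parental HDS RNAi line given dexamethasone with and without estradiol, run beside the two transformants on the same schedule, with MEcPP measured to confirm a comparable stimulus. If BiP3 and spliced bZIP60 fall about as far in the parent, the result gives us no evidence that CAMTA3 is needed. Only a significantly greater fold reduction in the knockdown lines would support a role for it.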